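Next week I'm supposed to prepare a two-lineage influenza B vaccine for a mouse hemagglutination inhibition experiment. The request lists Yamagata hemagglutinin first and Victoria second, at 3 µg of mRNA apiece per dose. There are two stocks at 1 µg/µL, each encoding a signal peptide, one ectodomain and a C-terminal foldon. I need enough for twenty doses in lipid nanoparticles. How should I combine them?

Does it matter that Victoria comes second? It could if both hemagglutinins were joined in one foldon-linked polypeptide, where a B hemagglutinin behind another can raise weak titers in mice. These stocks encode separate proteins, though, each with its own signal peptide. Neither sits behind anything, so this is routine pooling.

Twenty doses at 3 µg require 60 µg of each transcript. I'll allow half as much again for handling losses, which makes 90 µg, or 90 µL, from each tube.

I'll thaw the stocks on ice, confirm their concentration and integrity, and mix them gently in an RNase-free tube. Either can go in first. Then I'll encapsulate the pool by our normal procedure, exchange the buffer, and check particle size and encapsulated RNA content. That last measurement sets the injection volume needed for 6 µg in total.

The sera will be titrated against each lineage as usual. Nothing needs redesigning, so I'll pool the stocks one to one by mass and formulate them.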